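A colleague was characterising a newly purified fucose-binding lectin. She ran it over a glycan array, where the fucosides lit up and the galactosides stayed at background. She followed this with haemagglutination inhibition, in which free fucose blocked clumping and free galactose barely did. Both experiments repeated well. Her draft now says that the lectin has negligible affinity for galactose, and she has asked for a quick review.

Most of us would accept two agreeing negatives and move on. These two, however, can miss the same site. Array sugars are attached through the anomeric carbon, so they cannot enter a pocket that buries the anomeric hydroxyl. Inhibition detects only competition at the sites that grip red cells. Free galactose could occupy a separate pocket as tightly as fucose occupies its own, and both results would look the same. Nobody knows how common this is.

She should measure binding in solution by isothermal titration calorimetry, testing fucose, galactose and other candidate controls. A reasonable start is 50 µM lectin with twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusted to finish severalfold above the dissociation constant. She should subtract sugar-into-buffer heats and repeat flat runs at another temperature. If galactose binds, and still does with fucose saturating both cell and syringe, that supports a separate site.

Until then, the draft should say that immobilised galactosides were not bound, free galactose competed poorly, and its affinity remains undetermined.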